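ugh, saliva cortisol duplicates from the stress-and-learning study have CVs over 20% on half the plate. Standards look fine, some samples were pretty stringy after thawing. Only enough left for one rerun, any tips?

My bet is mucin, since stringy saliva pipettes unevenly and your standards are fine. Thaw fully, vortex, spin at about 3,000 g for 15 minutes and move the clear supernatant to a fresh tube. Respin anything still stringy, then reverse pipette slowly with pre-wetted tips.

First, map the bad CVs onto the plate. If they follow rows or columns rather than stringy samples, check the washer and multichannel. If they're all very low concentrations, small absolute differences may be acceptable.

Practise on spare saliva, then rerun with high and low controls, keeping each participant's timepoints together where volume allows. Short or stubborn samples can be diluted twofold in assay diluent if they'll stay in range. Flag any that still fail, and analyse with and without them.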